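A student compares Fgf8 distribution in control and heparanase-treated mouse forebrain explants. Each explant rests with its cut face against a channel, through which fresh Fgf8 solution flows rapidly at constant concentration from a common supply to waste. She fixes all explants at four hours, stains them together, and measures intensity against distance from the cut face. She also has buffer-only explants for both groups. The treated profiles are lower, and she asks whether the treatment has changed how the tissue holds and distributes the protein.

**1. When can a lower profile give a misleading impression of the tissue?**

It can mislead when the source is a finite store, such as a soaked bead, which one tissue depletes faster than another. A late profile then mixes tissue behaviour with dwindling supply. One would need to measure the bead's outer edge and compare earlier times when the sources still matched.

**2. Does that concern apply to her explants?**

It does not. Rapid flow continually replaces the solution at the cut face, so both groups meet the same concentration for all four hours. Neither tissue can run its source down, and the planned endpoint comparison is sound.

**3. How should she proceed, and what can she conclude?**

She should subtract each group's buffer-only background, scale all profiles to one control reference, and calculate their areas. She should then choose a decay model from the residuals and compare areas and slopes, with explants as replicates. Differences can be read as tissue effects at four hours, although one time point cannot establish a steady state.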